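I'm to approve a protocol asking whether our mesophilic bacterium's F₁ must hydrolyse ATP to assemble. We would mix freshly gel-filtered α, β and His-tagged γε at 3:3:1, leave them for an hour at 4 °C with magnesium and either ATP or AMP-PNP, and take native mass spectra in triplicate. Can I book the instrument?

Everything rests on one supposedly selective change, with no test of what it leaves intact. When two jobs use the same surface, spoiling one often spoils both, and the intended one gets all the credit. HIV integrase mutants chosen for losing RNA binding also lose the host protein INI1, so their defects can't be pinned on RNA.

My shared surface is the nucleotide site, which both catalyses and sits between subunits. If AMP-PNP disturbs the contact, I could report a hydrolysis requirement that doesn't exist.

I can't treat analogues as equivalent, then. One bacterial F₁ reaches α₃β₃γε with ADP or ATPγS but only α₂β₂γε with AMP-PNP, probably because the third pair tolerates less disturbance. Labs disagree, so I need to check ours.

Before booking, I'll add ADP, ATPγS and nucleotide-free samples. Nucleotide and MgCl₂ will be 2 mM each and stay in the measurement buffer. For each ligand I'll look near 270 and 378 kDa, allowing for the tag, and trust an absence only if ATP gives the full ring at identical settings.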